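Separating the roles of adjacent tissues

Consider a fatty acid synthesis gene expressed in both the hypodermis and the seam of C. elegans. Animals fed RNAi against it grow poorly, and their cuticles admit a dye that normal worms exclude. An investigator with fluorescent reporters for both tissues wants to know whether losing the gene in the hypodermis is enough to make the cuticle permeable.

Most people would first obtain an RNAi transport mutant, expecting silencing to flood the seam. Yet hypodermal hairpins can act locally in ordinary worms. Start there, expressing an intron-spaced hairpin from dpy-7syn1, since native dpy-7 is weakly active in dividing seam cells. Target GFP first and image both reporters at exposures set on non-carrier siblings, expecting only the hypodermis to fade. This check matters because the evidence is limited and laboratories differ on spread. If the seam remains bright, target the gene and compare dye uptake in carriers and non-carriers.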